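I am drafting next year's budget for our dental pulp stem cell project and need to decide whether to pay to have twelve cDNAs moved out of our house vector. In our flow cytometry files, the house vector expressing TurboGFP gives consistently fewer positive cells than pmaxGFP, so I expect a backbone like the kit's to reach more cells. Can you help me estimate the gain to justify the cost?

Those percentages arise when cells glow enough to clear autofluorescence, so they depend on the fluorescent protein as well as the vector. Merely substituting TurboGFP for its relative in pmaxGFP can reduce both signal and positives. Your cDNAs would inherit none of that reporter advantage.

Hold the order and make that single substitution, copying your translation start context. Transfect it and your house reporter plasmid at equal molarity on several days. Budget from their within-day ratios of positives and intensity, since evidence is too sparse for a standard correction. If they match, these data give no reason to move the cDNAs.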